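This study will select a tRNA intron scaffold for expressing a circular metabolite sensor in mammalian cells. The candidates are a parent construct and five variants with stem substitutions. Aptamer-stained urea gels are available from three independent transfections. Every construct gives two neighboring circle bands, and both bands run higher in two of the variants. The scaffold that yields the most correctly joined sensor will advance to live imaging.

The customary analysis counts only the band at the expected position as correct, which could eliminate our best scaffold. Substituted circles can migrate slowly despite normal junctions, and doublets can share one junction, possibly because of conformation or modification.

We will therefore define correct joining by sequence. For each construct, both bands will be excised, reverse transcribed, amplified with divergent primers and sequenced. Reads will be aligned to that construct's precursor. Every circle band with the intended junction will count toward yield, regardless of position. No variant will be scored as miscleaved without sequence showing changed boundaries.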